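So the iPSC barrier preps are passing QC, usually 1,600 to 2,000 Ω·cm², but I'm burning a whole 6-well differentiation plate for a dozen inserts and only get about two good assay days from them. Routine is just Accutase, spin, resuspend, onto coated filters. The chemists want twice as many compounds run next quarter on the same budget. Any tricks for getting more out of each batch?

Your routine has no ROCK inhibitor, so plating stress may be costing you both cells and assay days, even in preps that pass QC. I'd try these in order.

1. Add 10 µM Y-27632 at resuspension and for the first 24 hours. Even fresh cells survive and spread better with it, so you may need far fewer, and TEER can be higher and hold for up to a week. Lines may differ, so compare 0.25, 0.5 and 1 million cells/cm² and your usual density with and without it, in triplicate, and take the lowest that holds QC for the days you need.
2. If you use 1.12 cm² inserts, switch to 0.33 cm². The same cells cover about 40, though check insert prices and that the smaller samples suit your analysis.
3. Dose cassettes of three or four compounds at 1 to 2 µM each if you have LC-MS. Run suspected transporter inhibitors separately, and include Lucifer yellow to check integrity in the same insert.
4. If the window is still short, try replacing serum with B-27 and minimising medium changes once retinoic acid and bFGF are out. Astrocytes or pericytes underneath can also help, but add work, and pericytes may add little once plating is fixed.
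5. Freeze surplus cells at subculture in medium with 30% serum and 10% DMSO, then thaw with Y-27632 when compounds arrive.

Use the next batch for the inhibitor and density test on small inserts, following TEER for a week. Before switching, confirm that atenolol, propranolol and an efflux substrate match your existing values.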